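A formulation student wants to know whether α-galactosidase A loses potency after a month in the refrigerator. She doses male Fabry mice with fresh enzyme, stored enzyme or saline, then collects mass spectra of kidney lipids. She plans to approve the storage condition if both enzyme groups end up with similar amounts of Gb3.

Comparing totals could approve enzyme that has weakened.

**Why might the totals agree?** Kidney Gb3 with one or two extra hydroxyls barely responds to either preparation, and this shared floor shrinks their apparent difference.

**What should she compare?** She should measure all three classes, sum the non-hydroxylated species per mouse, and calculate the stored/fresh ratio of geometric means with its confidence interval.

**What becomes of the hydroxylated classes?** She reports each separately as 100 × treated/saline. Evidence for their resistance is limited, so she checks that both stay near 100%.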